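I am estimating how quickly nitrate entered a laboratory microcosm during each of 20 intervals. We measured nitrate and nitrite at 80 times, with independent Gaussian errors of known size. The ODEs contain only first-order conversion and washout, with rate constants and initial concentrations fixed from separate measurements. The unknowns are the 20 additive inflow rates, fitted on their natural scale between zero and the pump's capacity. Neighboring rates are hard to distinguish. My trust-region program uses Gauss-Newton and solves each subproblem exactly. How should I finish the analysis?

Keep your exact solver, because Gauss-Newton gives the true Hessian for this model. Your unknowns are additive inputs to linear equations with fixed coefficients. With known Gaussian errors, the negative log-likelihood is therefore a convex quadratic.

Exact steps become questionable when you fit nonlinear parameters, such as rate constants, with an approximate Hessian. Staying in the plane of the gradient and Newton direction then tends to give more successful starts per gradient evaluation, probably by limiting exposure to curvature errors. You have no such errors to guard against.

1. Simulate once with zero inflow to obtain the baseline b. Then simulate a unit inflow in each interval, from zero initial concentrations, to obtain the columns of A. Predictions for any rates u are b + Au.
2. Put the inverse measurement variances on the diagonal of W. For observations y, the gradient is AᵀW(b + Au − y), and the Hessian is the constant matrix AᵀWA.
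3. Run your optimizer with the physical bounds in place until the projected gradient is negligible. Every local minimum is global, so a large collection of starts is unnecessary.
4. Confirm that actual and predicted decreases agree to numerical accuracy, and that two or three different starts reach the same objective. Disagreement suggests a coding error, loose tolerances or overlooked nonlinearity.
5. Plot the weighted residuals against time to look for systematic misfit.
6. Inspect the small eigenvalues of AᵀWA and their eigenvectors to identify poorly determined combinations. Report profile intervals, and give combined inflow over adjacent periods where individual rates cannot be separated. Changing solvers cannot supply that missing information.

Revisit the choice if you later estimate the rate constants too. Reports on which solver does better in that setting are mixed, so compare them from shared starts, checking how many runs reach the best fit and how many gradient evaluations they consume.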